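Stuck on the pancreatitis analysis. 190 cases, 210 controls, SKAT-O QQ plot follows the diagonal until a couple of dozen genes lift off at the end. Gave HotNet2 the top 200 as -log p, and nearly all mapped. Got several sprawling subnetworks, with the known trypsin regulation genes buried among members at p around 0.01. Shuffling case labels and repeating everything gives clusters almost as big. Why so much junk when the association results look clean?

Most likely your top 200 is mostly noise. The QQ plot suggests a couple of dozen genes with signal, so the other 175 or so are largely the best of the nulls. If you tested around 16,000 genes, about 160 would reach p of 0.01 by chance. A clean plot only tells you that the test is calibrated.

On a -log10 scale, each of those genes gets a heat of about 2, against 6 for a gene at one in a million, so together they probably supply most of the heat. HotNet2 essentially picks connected genes from your list, so it joins them to each other and to the real trypsin cluster. Shuffled labels supply an equally warm crowd, which explains the similar cluster sizes.

Rerun giving heat only to network genes with a Benjamini-Hochberg FDR below 0.5, or to the top 20 if fewer pass. The loose cutoff keeps real genes that miss significance. Twenty is a working floor rather than a proven optimum, so use the top 25 and top 30 as sensitivity checks. Fewer than 20 may not run, and padding even to 50 can make most reported genes false.

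Select delta afresh and report all four results, fixing the main cutoff before seeing the modules. Put at least 100 label shuffles through the same procedure, including gene selection. You are hoping for a compact core that survives the different cutoffs and deltas and beats the shuffles. Even then, check each member's own evidence.

If it still sprawls, look at which genes recur in the shuffled clusters. Recurring hubs such as UBC, or their neighbours, implicate the network, so try a higher-confidence one. If the clusters break into sensible pieces at the larger proposed deltas, the delta was too permissive, and Hierarchical HotNet avoids that choice.

If nothing beats the shuffles, 400 people may be too few for network discovery. Report the gene-level results and test a prespecified trypsin regulation set, repeating it without the strongest gene to see whether the rest contribute.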